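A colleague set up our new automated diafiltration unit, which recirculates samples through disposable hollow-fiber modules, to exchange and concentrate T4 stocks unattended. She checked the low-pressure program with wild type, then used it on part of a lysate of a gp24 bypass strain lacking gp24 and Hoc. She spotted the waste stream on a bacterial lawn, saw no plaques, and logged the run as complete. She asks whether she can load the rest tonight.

She should hold it back. Plaque-free waste argues against leakage but cannot show survival, and this double mutant can be inactivated by recirculation that wild type tolerates. Her default should be a gravity Sepharose 4B column, collecting the void peak. The supporting evidence is narrow, so her unit needs its own test: run mutant and wild-type aliquots on the full program, keep unpumped controls, and divide output titer times volume by input titer times volume. She should load the rest only if repeated tests leave enough infectious phage.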